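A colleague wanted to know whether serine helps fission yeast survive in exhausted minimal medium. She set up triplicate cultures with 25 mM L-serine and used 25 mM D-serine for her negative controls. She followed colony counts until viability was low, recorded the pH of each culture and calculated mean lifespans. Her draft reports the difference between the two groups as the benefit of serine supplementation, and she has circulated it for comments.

The draft needs untreated cultures. Its subtraction measures only the advantage of one isomer over the other, and any benefit they share cancels out.

This matters because D-serine prolongs budding yeast survival at 10–30 mM, though less than L-serine does, while appearing inactive at 5 mM. It cannot substitute for L-serine nutritionally, and at 10 mM it leaves medium pH unchanged. Neither her pH records nor a failed growth rescue could therefore certify her control as inert.

That behavior is known from a single strain in synthetic complete medium. Fission yeast in minimal medium may differ even in the direction of the response, so she must measure it.

She should rerun both isomers at 5, 10, 25 and 30 mM beside unsupplemented flasks, adding osmolarity-matched controls to assess osmotic effects. At each concentration, she should report mean lifespan differences with confidence intervals: L minus untreated for the full effect, D minus untreated for the control's own activity, and L minus D for stereospecificity. Only the first answers her original question.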